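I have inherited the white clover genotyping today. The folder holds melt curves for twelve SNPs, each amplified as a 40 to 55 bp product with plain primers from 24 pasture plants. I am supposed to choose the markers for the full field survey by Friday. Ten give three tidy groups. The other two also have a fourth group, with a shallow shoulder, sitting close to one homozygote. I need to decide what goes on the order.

Products this short are mostly primer, so neighbouring variants usually fall in a binding site. Even a 5' mismatch can delay one allele, making a heterozygote resemble the matched allele's homozygote. I therefore cannot merge those fourth groups with their neighbours. I will repeat them and, if they persist, sequence about 500 bp with outside primers from an odd plant, a normal heterozygote and a homozygote. Support for the 5' effect is thin, so I want those reads before deciding. Any assay with a variable primer site gets replaced.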